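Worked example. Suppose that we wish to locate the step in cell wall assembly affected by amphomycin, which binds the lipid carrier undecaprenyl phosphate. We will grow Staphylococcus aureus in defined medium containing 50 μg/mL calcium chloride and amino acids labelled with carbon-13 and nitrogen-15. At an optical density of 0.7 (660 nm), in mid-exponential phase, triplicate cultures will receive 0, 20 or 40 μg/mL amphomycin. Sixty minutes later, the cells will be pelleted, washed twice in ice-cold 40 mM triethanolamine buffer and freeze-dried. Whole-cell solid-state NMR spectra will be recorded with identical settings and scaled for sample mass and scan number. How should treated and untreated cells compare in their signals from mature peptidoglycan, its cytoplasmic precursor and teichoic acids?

The first thing to check is whether drug or calcium runs short, since amphomycin needs calcium to bind its target. Your doses are about 15 and 30 μM. At roughly 5 × 10⁸ cells per mL, that gives tens of millions of molecules per cell, against a carrier pool on the order of 10⁵. Calcium, at about 0.45 mM, exceeds the drug 15- to 30-fold. More calcium might increase potency, but substantial inhibition is likely at these doses.

Next, could the cells simply stop growing, leaving spectra that reflect general arrest? The carrier recycles on a scale of seconds to minutes, whereas doubling in defined medium takes roughly 40 to 60 minutes. Wall assembly should therefore slow well before protein and cytoplasmic precursor synthesis do. If other biomass increases by even 30% while the wall stays constant, wall signal per milligram falls by about a fifth. Meanwhile, ten minutes of normal precursor output equals roughly a tenth of the existing wall stems, enough to enlarge the small soluble pool severalfold. Later arrest may cap these changes but is unlikely to mimic them, since stopping protein synthesis tends to thicken staphylococcal walls. The precursor should also survive cold washing, because amphomycin does not primarily permeabilize membranes.

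I would expect treated cells to show less mature peptidoglycan per unit mass, with weaker glycine bridge, bridge-link and cross-link signals. Park's nucleotide (UDP-MurNAc-pentapeptide) should accumulate, increasing the signals from unbridged lysine side-chain amines and terminal D-Ala-D-Ala. Wall teichoic acid needs the same carrier, so its signals, including ester-linked D-alanine, should fall, although existing polymer and lipoteichoic acid will leave a substantial remainder. The changes should be at least as large at 40 as at 20 μg/mL, and may be similar if the lower dose already traps most of the carrier.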